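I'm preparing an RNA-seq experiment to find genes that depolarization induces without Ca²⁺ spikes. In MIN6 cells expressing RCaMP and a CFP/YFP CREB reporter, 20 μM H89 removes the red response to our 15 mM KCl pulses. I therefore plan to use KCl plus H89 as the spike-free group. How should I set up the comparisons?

Ordinarily you would label groups from RCaMP, but it can miss spikes that continue under H89, so you could misclassify Ca²⁺-driven genes.

Before sequencing, image the high-affinity sensor YC-Nano50 together with RCaMP in sister cultures. Drop the CREB reporter from these, as its fluorophores overlap. Apply your pulse schedule with vehicle or continuous H89, checking that both sensors follow the vehicle pulses. If YC-Nano50's yellow/cyan ratio still rises and recovers with each pulse in H89, beyond what buffer alone causes, spikes remain and you need a different spike-free group.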